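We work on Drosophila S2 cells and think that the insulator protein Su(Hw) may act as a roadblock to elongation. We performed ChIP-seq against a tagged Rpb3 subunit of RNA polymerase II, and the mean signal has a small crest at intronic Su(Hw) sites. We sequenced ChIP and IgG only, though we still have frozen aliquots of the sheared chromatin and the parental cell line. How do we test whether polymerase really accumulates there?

Thaw that chromatin and sequence it as input, matching the ChIP's library protocol and depth. Until then, your crest is read accumulation of undetermined origin. At some binding sites, starting chromatin alone produces a two- to threefold rise, even when IgG and unbound positions look flat and mappability is corrected. Whether your Su(Hw) sites behave that way has to be measured.

Select an unbound control for each site, matched for transcript and distance from the splice site. After processing the libraries alike, plot binned ChIP and input totals for both groups. Divide the bound group's ChIP-to-input ratio by the control group's ratio. Test each bin's two-by-two count table with Fisher's exact test, and permute the group labels to calibrate significance.

Equal ratios mean that you detect nothing beyond input. If the bound ratio is higher, make sure that locally depleted input is not responsible. Then use the same tag antibody on your untagged parental cells, where the enrichment should vanish. This matters most around active promoters and strongly transcribed genes. A roadblock claim also calls for a matching sense-strand peak in nascent RNA.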